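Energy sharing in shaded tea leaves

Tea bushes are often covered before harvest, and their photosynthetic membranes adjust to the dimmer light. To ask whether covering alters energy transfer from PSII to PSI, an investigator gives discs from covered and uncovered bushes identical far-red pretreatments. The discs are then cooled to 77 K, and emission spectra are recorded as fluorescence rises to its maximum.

The brightest PSI wavelength is not the purest. PSII contributes an extended tail that inflates apparent transfer both at the PSI peak and far beyond it. For each treatment, therefore, plot R = Fv/Fm over 730–780 nm and read PSI at the lowest point, typically near 750 nm.

The residual PSII fraction, γ, follows from fitting that plot to R = γR690 + (1 − γ)RI, where γ = (a + bλ)/Fm(λ) and R690 is Fv/Fm at 690 nm. The constants a, b and RI are free. Transfer then accounts for (R/R690 − γ)/(1 − γ) of maximal PSI fluorescence.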